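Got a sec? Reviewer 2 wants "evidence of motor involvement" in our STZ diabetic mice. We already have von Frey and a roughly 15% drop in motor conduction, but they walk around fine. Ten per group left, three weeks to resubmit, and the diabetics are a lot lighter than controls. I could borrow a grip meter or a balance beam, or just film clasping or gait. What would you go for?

I'd borrow the beam and count hind paw slips. It can pick up deficits in mice that walk normally, and it depends less on body size than grip or stride length. Smaller mice tend to pull less, and dividing grip by weight can make them look stronger, so either result invites an argument. Clasping is nonspecific and may well be absent on a brief lift, since mildly neuropathic mice can take minutes to draw their legs in. You'd need leg angles over a continuous six-minute suspension before calling it negative, which is stressful and of uncertain value in diabetic mice.

For the beam, train them for two or three days to cross 80 to 100 cm to a dark box, then film three runs each on 12 mm and 6 mm beams, with padding underneath. Score blind, and choose slips per step on the narrow beam as your main outcome beforehand. Keep crossing time secondary, since unwell mice may just be slow. Average the runs for each mouse, and plot slips against weight within each group to see whether size matters. You can finish in a week.

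The catch is that sensory loss also causes slips, so call it a sensorimotor test. Your slowed motor conduction is already direct evidence of motor fibre involvement, and I'd say so clearly in the response. Pull CMAP amplitudes and distal latencies from the existing traces too. If the reviewer specifically means weakness, add hindlimb grip and report both raw force and force with weight as a covariate.

If these mice are due to be culled, take the hind paw lumbricals for neuromuscular junction staining with bungarotoxin, neurofilament and a synaptic vesicle marker. Whole mounts take only a few days and give you motor-specific evidence. Should those and the beam be normal, report motor conduction slowing without detectable functional impairment, which is a credible result in STZ mice.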